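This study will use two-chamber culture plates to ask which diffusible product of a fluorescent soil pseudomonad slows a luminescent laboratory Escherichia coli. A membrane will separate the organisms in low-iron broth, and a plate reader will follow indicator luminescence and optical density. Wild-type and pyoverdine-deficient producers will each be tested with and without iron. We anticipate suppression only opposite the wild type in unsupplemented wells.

Attributing that pattern to pyoverdine would mistake a required pathway for an identified inhibitor. Iron represses the pathway missing from the mutant, so the contrasts will not count as independent confirmation. The misattribution is known from P. putida W15Oct28 against P. aeruginosa on iron-poor agar, which warrants checking our liquid system.

The primary comparison for identity will therefore use purified pyoverdine, verified by HPLC. We will measure the concentration reaching the indicator chamber from the wild type, then supply that concentration with the producer chamber either cell-free or containing the mutant. Matched wells will receive solvent or iron-loaded pyoverdine.

We will credit sequestration if pyoverdine without producer cells reproduces wild-type suppression and iron loading removes the effect. Suppression only in the mutant's presence will prompt investigation of growth rescue, signalling and synergy. A shortfall will trigger parallel fractionation of both producers' supernatants, with every fraction assayed.

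Unless a purified compound matches the effect at its measured concentration, we will report only that suppression requires the biosynthetic gene and low iron.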